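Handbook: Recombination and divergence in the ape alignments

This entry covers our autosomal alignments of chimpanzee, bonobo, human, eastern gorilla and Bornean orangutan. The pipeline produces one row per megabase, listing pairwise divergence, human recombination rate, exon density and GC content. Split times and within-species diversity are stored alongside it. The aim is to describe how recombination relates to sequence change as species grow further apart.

1. Compute every pair's divergence–recombination covariance twice, for the middle half and for the entire chromosome. The ends recombine heavily and substitute slightly faster, so excluding them can turn a positive relationship negative.
2. Plot divergence by position and move the cutoff around where deeper splits curve upward. The sign should survive this. If the fast regions lie elsewhere, trimming ends is inappropriate.
3. Regress covariance on split time. The slope estimates twice the covariance of substitution rate with recombination. Avoid correlation, whose denominator grows with time.
4. Compare the change with diversity–recombination covariances in living species. A far larger change makes ancestral population size an unlikely explanation.
5. Examine exon density and GC content, since either might account for the trend.
6. Bootstrap identical genomic blocks across pairs, because pairs share history.
7. Report both regions' results. A negative, falling interior covariance suggests purifying selection slows substitution at higher recombination, though mutation rate variation remains possible.
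8. Repeat for each chromosome, because labs disagree and the reversal may not be general.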